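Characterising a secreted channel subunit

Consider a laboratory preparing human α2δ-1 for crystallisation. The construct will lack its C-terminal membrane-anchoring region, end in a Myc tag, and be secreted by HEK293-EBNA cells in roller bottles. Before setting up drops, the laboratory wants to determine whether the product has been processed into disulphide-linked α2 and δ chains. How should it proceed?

The telling detail is the soluble truncation expressed in this host. Such protein is mostly uncleaved, yet reduction lowers its apparent size by about 20 kDa. This unexplained shift mimics loss of δ, so band position cannot establish processing.

Blot equally heated samples, with and without DTT, for the C-terminal Myc tag, using a gel that retains 10–25 kDa products. Confirm by comparing reduced with unreduced intact mass. Expect the main species to retain tag and mass, and classify it as processed only if it loses both the tag and the mass of δ.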